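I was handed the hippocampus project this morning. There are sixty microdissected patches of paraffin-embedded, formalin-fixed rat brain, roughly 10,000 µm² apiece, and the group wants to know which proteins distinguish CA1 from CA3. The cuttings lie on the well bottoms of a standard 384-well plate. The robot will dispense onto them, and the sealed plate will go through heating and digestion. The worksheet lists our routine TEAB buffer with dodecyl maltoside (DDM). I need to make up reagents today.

I will make the buffer as written, with its DDM. Tiny pieces of fixed tissue did make me pause, because there is a format in which I would omit it. When such samples are processed in drops suspended beneath Teflon, identifications tend to peak with no detergent and slip as more goes in. The likely reason is that little protein sticks to that small patch of Teflon, leaving detergent with little to rescue. For that job I would begin with 13 µL of 25 mM TEAB alone.

My cuttings, however, stay in ordinary plastic wells throughout. The liquid touches the floor and walls, and with so little protein, whatever sticks there is a real loss. That is exactly what DDM is meant to limit, so I have no grounds for removing it.

Labs do not all see the same detergent effects, so I will check the routine on spare patches first, with reagent and empty-membrane blanks. Then I will randomise CA1 and CA3 across the run order and proceed normally.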